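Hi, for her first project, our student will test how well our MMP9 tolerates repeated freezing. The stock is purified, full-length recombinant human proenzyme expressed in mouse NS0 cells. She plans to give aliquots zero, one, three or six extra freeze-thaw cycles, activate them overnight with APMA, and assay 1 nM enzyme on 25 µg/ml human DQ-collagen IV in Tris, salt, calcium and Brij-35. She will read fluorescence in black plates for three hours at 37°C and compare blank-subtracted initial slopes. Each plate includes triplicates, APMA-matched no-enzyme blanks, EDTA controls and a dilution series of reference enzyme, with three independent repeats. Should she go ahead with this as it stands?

I need the initial slope to be proportional to the amount of enzyme that survives freezing and can still be activated. The substrate is my first question, since MMP9 is much better at cutting gelatin than intact collagen. However, extracted, heavily labelled collagen IV at 37°C is more accessible than the cross-linked network in a basement membrane, and I would expect cleavage. Even if the signal comes mostly from partly unfolded regions, every aliquot sees the same material, and she is only comparing activities. The rate may be modest at 1 nM, but three hours is a generous window, and the reference dilutions will show on the first plate whether slopes clear the blank and scale with enzyme.

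Next I consider whether the preparation will activate normally. MMP9 made by cells that also secrete TIMP-1 can carry the inhibitor with it, and the full-length protein has the domain that binds it. But this is purified, overexpressed enzyme, and any trace of inhibitor starts out equal across aliquots of one stock. Overnight APMA is a normal treatment for proMMP9, which activates slowly. If freezing leaves some molecules unable to activate, that is part of the damage she wants to measure.

Could something else produce the fluorescence or imitate a loss? The APMA-matched blanks cover substrate drift and effects of the activator, while EDTA tests whether the activity is metal dependent. Calcium supports the enzyme's stability, and Brij-35 limits adsorption at nanomolar concentrations. The stock has presumably been frozen already, but her baseline is zero extra cycles, which is the relevant comparison for how the lab uses it. Three independent repeats should reveal a loss large enough to change how it is handled.

I see little risk of a misleading result that her existing controls would miss. She should go ahead as planned.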